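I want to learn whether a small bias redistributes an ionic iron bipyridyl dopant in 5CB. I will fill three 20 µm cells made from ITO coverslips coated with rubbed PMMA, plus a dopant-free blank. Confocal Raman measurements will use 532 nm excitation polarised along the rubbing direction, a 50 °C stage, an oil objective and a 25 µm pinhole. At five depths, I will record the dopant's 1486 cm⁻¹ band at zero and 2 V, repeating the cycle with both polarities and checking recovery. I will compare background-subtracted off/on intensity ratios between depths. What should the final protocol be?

My most obvious worry is that 2 V could reorient the 5CB and change the polarised Raman signal without moving any dopant. It exceeds the nematic switching threshold of roughly 0.7 V, but 5CB clears near 35 °C and my stage is at 50 °C. The oil objective would have to draw off fifteen degrees to bring the nematic back, which seems unlikely and would be conspicuous in the blank's host bands. In the isotropic liquid, 0.1 V/µm should induce negligible alignment.

The optics also look adequate. Oil and isotropic 5CB are reasonably close in index, so I expect a depth resolution of a micrometre or two against a spacing of about four. Fixed attenuation with depth cancels in each off/on ratio. The complex absorbs at 532 nm and could bleach, but cumulative loss would fail my recovery check, while laser heating would not reverse with polarity. The blank covers host signal under the 1486 cm⁻¹ band.

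The size of the effect is less certain. With a diffusion coefficient of a few times 10⁻¹¹ m²/s, the gap should equilibrate in seconds. However, if the dopant is near 1 mM, the cell holds about 2 nmol/cm², whereas charging intact PMMA layers tens of nanometres thick would move only around a picomole per square centimetre. That excess would sit within nanometres of the walls, far below my resolution. Flat ratios are therefore quite plausible, and a large gradient would suggest current leaking through the coating. Either outcome answers my question at the scale I can observe.

I will run the protocol as planned on the three cells and the blank. A depth-dependent change that mirrors with polarity, recovers at zero and is absent from the blank will count as redistribution. Flat ratios will mean that any bulk change is smaller than my scatter, leaving accumulation at the walls unresolved.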